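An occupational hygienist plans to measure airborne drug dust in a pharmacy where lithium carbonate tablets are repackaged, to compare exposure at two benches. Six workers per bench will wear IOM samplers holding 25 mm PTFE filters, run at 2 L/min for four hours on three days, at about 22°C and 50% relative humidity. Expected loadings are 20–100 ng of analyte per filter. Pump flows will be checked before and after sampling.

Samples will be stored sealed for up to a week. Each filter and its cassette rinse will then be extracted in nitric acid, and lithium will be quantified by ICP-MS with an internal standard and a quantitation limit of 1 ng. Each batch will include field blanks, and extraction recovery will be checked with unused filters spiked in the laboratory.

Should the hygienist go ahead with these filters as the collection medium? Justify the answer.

Four hours at 2 L/min draws 480 litres of air, so 20 to 100 ng of lithium corresponds to about 40 to 200 ng per cubic metre. The lightest expected loading is twenty times the quantitation limit, which leaves plenty of analytical room. It is also far too little material to clog a filter.

With nanogram samples, we should ask whether the filter could supply a comparable amount of analyte. Glass fibre would be a worry, since it is a mineral material that can release trace metals into acid. PTFE is an inert polymer expected to contribute very little lithium, and the field blanks would reveal contamination well before it approached 20 ng.

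Next, consider whether collected material could disappear. Some organic drugs evaporate or degrade as air passes over them, and a spiked filter that has never had air drawn through it would miss that loss. Lithium carbonate, however, is a stable salt with negligible vapour pressure at 22°C, and it does not liquefy at 50% humidity. Even a chemical change would not matter, because ICP-MS measures the element whatever its form. Neither four hours of airflow nor a week of sealed storage should remove it.

Could the laboratory spikes make recovery look better than it is for real dust? That happens when particles resist digestion, but carbonate dissolves readily in nitric acid, which here is in enormous excess. Dust that settles on the cassette walls is recovered by the rinse, and the internal standard corrects for instrument drift and modest matrix effects.

The small loadings do have one less obvious consequence. Lithium makes up about a fifth of the carbonate's mass, so a single particle 50 micrometres across carries roughly 25 ng, as much as an entire light sample. If the dust is coarse, individual results may scatter widely. That scatter would reflect what workers actually encounter and would arise with any filter, and the design already provides eighteen samples per bench.

We can therefore be confident that PTFE will collect the lithium, retain it and release it for analysis. The hygienist should go ahead with these filters as planned.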